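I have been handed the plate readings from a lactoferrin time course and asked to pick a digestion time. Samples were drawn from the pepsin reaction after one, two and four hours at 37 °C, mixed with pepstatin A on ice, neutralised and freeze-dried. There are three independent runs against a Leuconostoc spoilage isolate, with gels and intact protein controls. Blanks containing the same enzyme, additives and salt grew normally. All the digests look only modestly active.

Could the workup be hiding activity? I would suspect that after a heat stop, since a crude digest can depend on components more fragile than lactoferricin, and I would request a repeat stopped at pH 8.0. But these samples were stopped with an inhibitor on ice, so heat loss cannot explain them.

I will read them normally, finding each minimum inhibitory concentration as starting protein at one endpoint. Treating single twofold differences as ties, I will choose the shortest time among the best performers and note whether it beats intact lactoferrin.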